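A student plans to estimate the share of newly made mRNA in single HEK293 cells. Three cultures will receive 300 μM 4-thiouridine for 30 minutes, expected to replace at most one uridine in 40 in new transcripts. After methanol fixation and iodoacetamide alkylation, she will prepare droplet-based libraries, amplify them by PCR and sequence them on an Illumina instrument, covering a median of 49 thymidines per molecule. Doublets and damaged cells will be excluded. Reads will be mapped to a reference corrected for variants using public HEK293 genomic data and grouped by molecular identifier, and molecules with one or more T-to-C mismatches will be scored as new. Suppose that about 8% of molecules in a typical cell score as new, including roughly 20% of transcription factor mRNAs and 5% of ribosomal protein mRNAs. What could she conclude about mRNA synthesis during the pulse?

Her scoring rule gives each old molecule about 49 chances to look new. The corrected reference removes known variants, but leaves those private to her subline, along with reverse transcription, PCR and sequencing errors. A combined T-to-C background of roughly 0.03 to 0.1% per thymidine is plausible and would flag about 1.5 to 5% of unlabelled molecules. Only 0.17% would produce the entire 8%. Consensus within molecular identifiers helps where there are several reads, but cannot remove reverse transcription errors.

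That matters because the pulse is so short. A stable ribosomal protein mRNA, with a half-life of roughly 10 to 20 hours, would be only about 2 to 3% new after 30 minutes. Much of its 5% could therefore be background.

She will also miss real new molecules. Even at one substitution in 40, about 29% will have no conversion among 49 thymidines, and at one in 100, about 61% will have none. She cannot assume that these opposing errors cancel.

She can reasonably conclude that transcription factor mRNAs are renewed faster than ribosomal protein mRNAs, provided their thymidine coverage is comparable, since background is unlikely to explain a 15-point gap. She cannot conclude that 8% of the mRNA was made during the pulse, or that the classes differ fourfold, and the true contrast is probably larger. I would have her process cells without 4-thiouridine identically, including alkylation, use them to mask variants and measure background, and then fit a binomial mixture model to estimate incorporation and new fractions.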